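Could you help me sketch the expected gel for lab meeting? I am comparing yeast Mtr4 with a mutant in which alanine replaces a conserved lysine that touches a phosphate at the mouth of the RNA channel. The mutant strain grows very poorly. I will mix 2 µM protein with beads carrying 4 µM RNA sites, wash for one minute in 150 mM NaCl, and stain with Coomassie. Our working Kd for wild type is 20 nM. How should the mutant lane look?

A sketch with a nearly empty mutant lane could understate recovery severalfold. Draw a band close to wild type or slightly lighter. Poor growth does not measure affinity, and the lysine could have another job, such as contacting a partner.

First, confirm in the structure that it supplies one exposed contact among many. A buried or base-specific contact, or misfolding, would justify a larger loss.

Next, calculate the bound fraction of protein, f = [S − sqrt(S² − 4PR)]/(2P), where P is total protein, R is total RNA sites and S = P + R + Kd. Your conditions give 99%, and a tenfold weaker mutant still gives 92%.

Then allow for washing. Without rebinding, the fraction surviving time t is exp(−koff × t), where koff is the dissociation rate. If wild type survives well, a faint band requires much faster release, which moderate salt need not cause.

Results differ between laboratories, so check this prediction by titrating both proteins against trace RNA in a gel shift. Matching bands alone cannot establish matching affinities.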